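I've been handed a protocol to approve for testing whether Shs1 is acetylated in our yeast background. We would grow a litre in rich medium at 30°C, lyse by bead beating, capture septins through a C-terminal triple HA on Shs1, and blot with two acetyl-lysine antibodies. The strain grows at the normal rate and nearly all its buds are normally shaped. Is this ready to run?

The only Shs1 we'd ever see has an artificial end, yet the conclusion would be about the natural protein. Added residues can block a protein's usual contacts or create new ones, without making the cell visibly ill. I'm reminded of yeast rescue screens, where extra copies of a gene can correct a defect only because the protein has picked up a short foreign tail. A detection tag can do the same, while the normal protein does nothing.

There the tail confers an activity, so the analogy only tells me to distrust the end. The direction is something I have to know about Shs1: C-terminal GFP greatly weakens its acetyl signal, and the 3 kDa triple HA seems almost to erase it, though poorer recovery may contribute. The mechanism is unknown, and healthy growth doesn't exclude the effect. Both antibodies could come up blank, and I'd wrongly report no acetylation.

I'm sending the protocol back with a change of strain. Shs1 stays untagged, and we pull on its partner with Cdc11-GFP. Washes of 300 mM sodium acetate and 0.5% NP-40 will keep the complex together. We'll divide the eluate between silver stain and blots, using 7.5% gels to get Shs1 clear of Cdc3. Then I'll read the native Shs1 band, confirmed by its disappearance in a deletion strain.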